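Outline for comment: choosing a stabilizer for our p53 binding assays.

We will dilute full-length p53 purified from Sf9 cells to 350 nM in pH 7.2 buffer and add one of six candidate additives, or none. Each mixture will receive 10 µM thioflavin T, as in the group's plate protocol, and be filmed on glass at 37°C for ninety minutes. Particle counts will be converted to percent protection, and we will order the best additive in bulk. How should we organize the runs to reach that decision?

Change the ThT to 1 µM before running anything. Every protection score depends on the amount of aggregation detected, and with this p53, 10 µM dye in the reaction lowers that amount. Your additive-free baseline would be too low, and you cannot assume the error would cancel across six different mixtures. The dye may hinder growth, or it may conceal particles through background or quenching. At 1 µM it reveals individual p53 aggregates without significantly changing their formation.

Since the additives change the solution, confirm the dose for the baseline and the leading candidates before ordering.

1. Screen all mixtures at 1 µM ThT in independent replicates, each with a matching protein-free blank. Keep the imaging settings and counting threshold fixed.
2. Subtract the blank counts and calculate protection as 100 × (1 − count with additive ÷ count without additive).
3. For the baseline and each finalist, grow three parallel reactions containing no dye, 1 µM and 10 µM ThT, with equal solvent.
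4. At ninety minutes, image those that contain dye.
5. Wash the glass-bound aggregates identically, restain everything at 1 µM and image promptly. In each set, aggregates grown without dye must now be clearly visible to act as the reference.
6. Compare each sample with its reference. A shortfall points to real inhibition by the dye. A 10 µM sample that initially looked weaker than its 1 µM partner, but now matches the reference, points to a detection artifact. A dose that was clearly readable at first and also matches is acceptable for this endpoint.
7. Keep the lowest acceptable dose, and use it for both counts in each final score.

Order the additive that gives the best reproducible protection at that dose.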